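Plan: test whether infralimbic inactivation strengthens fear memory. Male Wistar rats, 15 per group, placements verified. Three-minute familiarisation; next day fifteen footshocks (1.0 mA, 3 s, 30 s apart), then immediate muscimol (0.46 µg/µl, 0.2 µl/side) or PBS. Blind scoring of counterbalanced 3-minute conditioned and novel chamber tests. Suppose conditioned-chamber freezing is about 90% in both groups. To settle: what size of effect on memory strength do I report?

Freezing tracks fear memory over a limited range. Once a rat is still for nearly the whole test, a stronger memory can add almost nothing to its score. Fifteen shocks at 1.0 mA for 3 s is very heavy training, and 90% in the PBS group is about the practical maximum. Muscimol is predicted to push freezing upward, exactly where there is no room left. An unchanged memory and a much stronger one would both give this result, however many rats I score.

The novel chamber may still separate the groups, but it measures generalisation and cannot stand in for strength.

I need a repeat with fewer or weaker shocks, perhaps one to three, piloted to give roughly 40 to 60% freezing in controls. Extinction sessions in the present rats might expose a difference, though that would also reflect extinction learning.

I can report a freezing difference near zero, with its confidence interval, and state that both groups were at ceiling. The size of any effect on memory strength remains undetermined.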